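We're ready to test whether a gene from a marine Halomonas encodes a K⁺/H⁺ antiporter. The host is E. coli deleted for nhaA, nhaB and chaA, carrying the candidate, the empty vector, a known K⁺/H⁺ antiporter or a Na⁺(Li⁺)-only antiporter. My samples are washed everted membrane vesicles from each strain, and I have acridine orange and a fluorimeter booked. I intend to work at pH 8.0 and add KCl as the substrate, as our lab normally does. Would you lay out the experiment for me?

Added KCl causes trouble when the readout is growth of this mutant at pH 8.0. It helps the host tolerate alkali, so negative controls grow and rescue becomes a matter of degree. Your samples are washed vesicles, however, and nothing has to grow. Potassium is the substrate whose addition produces the signal, so use KCl as planned.

1. Measure membrane protein in each preparation and use equal amounts in every cuvette. Keep the stocks on ice.
2. Prepare your usual assay buffer at pH 8.0, with choline chloride as the main salt and magnesium present. Adjust it without KOH or NaOH, so that the vesicles first meet the test cation when you inject it.
3. Add vesicles and about 1 µM acridine orange, and record a steady baseline.
4. Start respiration with Tris-D-lactate. Protons are pumped inward and fluorescence falls. Wait for a plateau, and check that all preparations quench to a similar extent.
5. Inject sodium-free KCl, starting at 10 mM, and record the recovery of fluorescence. Purity matters because contaminating sodium could drive a Na⁺/H⁺ antiporter.
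6. Finish with ammonium chloride to collapse the remaining pH gradient.
7. Calculate percent dequenching as 100 × (fluorescence after KCl − quenched fluorescence) / (fluorescence before lactate − quenched fluorescence).
8. Repeat with an equal addition of choline chloride to check for dilution and osmotic effects, and then repeat the experiment with independent vesicle preparations.

Call the candidate positive if KCl reproducibly gives more dequenching than it does in both the empty-vector and Na⁺(Li⁺)-only vesicles. The known K⁺/H⁺ antiporter must also respond, or a flat candidate trace tells you little. If the candidate's signal is weak, try a series of higher KCl concentrations with matching controls, since it may have low affinity for potassium.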